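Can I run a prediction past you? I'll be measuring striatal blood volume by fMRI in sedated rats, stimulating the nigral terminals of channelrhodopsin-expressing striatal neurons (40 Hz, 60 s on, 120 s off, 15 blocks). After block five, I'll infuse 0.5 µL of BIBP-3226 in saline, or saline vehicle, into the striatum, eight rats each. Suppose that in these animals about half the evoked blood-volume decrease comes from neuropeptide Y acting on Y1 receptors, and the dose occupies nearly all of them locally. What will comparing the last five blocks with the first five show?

Let's draw the timeline first. Each block takes three minutes, so the first five span 15 minutes, and the last five run roughly 15 to 30 minutes after the infusion begins, or later if we pause for it. That leaves time for a slow infusion and local spread. Stimulating the nigral terminals can drive spikes back into the striatum, and blocking Y1 receptors there should remove the peptide's share of the constriction while leaving the rest.

Next we should ask how much tissue we reach. Half a microlitre fills roughly 2.5 mm³ if extracellular space is a fifth of the volume, and diffusion extends that somewhat. A rat striatum is a few tens of cubic millimetres. Averaging over all of it would dilute the effect, but the treated territory is large enough to resolve in a region around the cannula, excluding the track itself.

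We might also worry that repeated stimulation depletes peptide, or that sedation and contrast agent levels drift. The vehicle rats share these changes and the infusion disturbance. Rundown would have to remove much of the peptide component to hide the drug effect, and we have no particular reason to expect that. Y1 blockade could also raise resting blood volume, but it would take a large shift to mimic a halving, and we can check the intervals between stimuli for one.

So we expect the evoked blood-volume decrease near the infusion to be about half as large in the last five blocks as in the first five with BIBP-3226, and roughly unchanged with saline. A 10% decrease would become about 5%, for example, remaining a decrease. The drug effect is the difference between the groups' late-to-early ratios, so if saline drifts to 0.9, we expect about 0.45 with the antagonist.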